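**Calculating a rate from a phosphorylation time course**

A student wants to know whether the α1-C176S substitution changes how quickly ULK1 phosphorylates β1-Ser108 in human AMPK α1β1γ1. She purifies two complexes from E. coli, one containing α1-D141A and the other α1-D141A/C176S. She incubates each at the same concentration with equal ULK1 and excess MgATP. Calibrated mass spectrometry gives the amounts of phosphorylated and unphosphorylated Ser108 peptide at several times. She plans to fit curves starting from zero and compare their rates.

The phosphate measured at any time is the sum of what the protein acquired during expression, what it adds to itself in the tube, and what ULK1 adds.

With catalytically active AMPK, the first term can spoil this comparison. Wild-type leaves E. coli with around half or more of Ser108 autophosphorylated, while C176S, on the limited evidence available, has none detectable. Forcing both curves through zero would then credit ULK1 with phosphate that was already there.

Here both complexes carry D141A and are kinase-dead. Neither can autophosphorylate, so the first two terms vanish and her plan is right.

1. Convert each measurement to occupancy. If P and U are the phosphorylated and unphosphorylated amounts, then f = P/(P + U).

2. Write the rate law. With ATP in excess, stable ULK1 activity and substrate well below its Km, the rate is proportional to the fraction of sites remaining, so df/dt = k(1 − f).

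3. Integrate from the starting occupancy f₀. This gives f(t) = 1 − (1 − f₀)exp(−kt).

4. Set f₀ = 0 for both complexes. The expression becomes f(t) = 1 − exp(−kt).

5. Fit each time course by nonlinear regression and inspect the residuals. If a curve levels off below full occupancy, fit f(t) = A[1 − exp(−kt)] and report the plateau A as well.

6. Calculate the initial rate. Differentiating at time zero gives v₀ = SAk, where S is the total AMPK concentration and A is 1 for a complete reaction. If the exponential fits poorly, use S times the slope of the early, linear points.

7. Divide the double mutant's initial rate by that of D141A alone, and estimate a confidence interval from independent reactions.

A ratio clearly different from one indicates that the substitution changes the rate of Ser108 phosphorylation by ULK1 under these conditions.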